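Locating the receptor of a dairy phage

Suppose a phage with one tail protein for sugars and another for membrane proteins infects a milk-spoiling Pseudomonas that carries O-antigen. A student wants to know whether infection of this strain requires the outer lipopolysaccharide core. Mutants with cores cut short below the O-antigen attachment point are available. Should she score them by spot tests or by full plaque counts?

Counts are more informative, but neither assay can clear the core using these mutants alone. Shortening it also strips off O-antigen. In Salmonella, that can expose a protein through which a phage bypasses a sugar essential on wild-type cells. To check this risk in Pseudomonas, she should delete a side-branch sugar if the core permits, verify that O-antigen remains, and complement the deletion. She should also include an O-antigen-free strain with an intact core, measure adsorption even where plaques form, and retest protein receptors in the parent. Sugars tested only by sensitive truncations should be reported as unresolved.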